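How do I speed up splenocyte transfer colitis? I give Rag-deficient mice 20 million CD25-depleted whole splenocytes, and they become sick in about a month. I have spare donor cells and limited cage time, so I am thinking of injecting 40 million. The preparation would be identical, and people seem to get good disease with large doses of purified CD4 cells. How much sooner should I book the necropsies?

Best answer: Stay at 20 million, because at 40 million your mice may never get sick.

The effector-to-Treg ratio in the syringe stays the same, but Tregs are regenerated in the host, partly from conventional T cells. That becomes protective when three things coincide: around 6 million conventional CD4 cells, plenty of B cells, and a few Foxp3+ cells that lack CD25 and survive your depletion. Your preparation probably has the last two already, and doubling supplies the first. Purified CD4 transfers lack B cells, so their dose response does not carry over.

Stain for CD4, CD25, Foxp3 and CD19, then multiply the viable count by each fraction. Aim for about 3 million CD4+CD25− cells per mouse. If you want more, deplete B cells or purify CD4 cells first.

The exact threshold rests on thin evidence and may vary between colonies. Run any new dose alongside your current one, check blood Foxp3 frequencies on days 14 and 28, and book histology around day 28 even if the mice are gaining weight.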